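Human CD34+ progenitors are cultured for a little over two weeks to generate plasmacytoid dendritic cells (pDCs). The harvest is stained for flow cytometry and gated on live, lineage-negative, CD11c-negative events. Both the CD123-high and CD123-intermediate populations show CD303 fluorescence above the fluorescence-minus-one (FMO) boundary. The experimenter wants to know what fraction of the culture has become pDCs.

Write a cell's fluorescence as F = B + S + N, where B is background, S is antibody bound to CD303, and N is antibody bound elsewhere. An FMO measures only B, so exceeding it establishes only that S + N is positive.

On intermediate cells, N can dominate, probably through the high-affinity Fc receptor CD64. A conventional Fc block may leave N intact, so unchanged staining proves nothing. Human IgG combined with a commercial Fc blocker can nearly remove N while preserving S.

Therefore, compare unblocked cells against the usual block, IgG, TruStain FcX, and those last two together. Include IgG plus monocyte blocker for cyanine tandems. Begin at 2.5 µL per blocker in 50 µL total, titrating IgG. After 15 minutes at room temperature, add antibodies without washing. Select whichever condition minimizes intermediate signal while preserving CD123-high staining.

If that signal collapses, frequency equals H divided by live cells, where H counts CD123-high cells retaining CD303. Including I intermediate cells inflates it by (H + I)/H, potentially severalfold. Support across protocols is thin, so verify surviving intermediate signal by measuring CLEC4C mRNA in sorted subsets.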